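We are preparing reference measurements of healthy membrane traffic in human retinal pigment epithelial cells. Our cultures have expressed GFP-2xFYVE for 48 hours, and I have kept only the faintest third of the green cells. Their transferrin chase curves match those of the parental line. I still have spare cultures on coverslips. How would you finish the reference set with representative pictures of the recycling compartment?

Take those pictures in probe-free cells. Load transferrin for 45 minutes, fix, and stain Rab11a, γ-tubulin and endogenous EEA1, collecting stacks that include the space beneath the nucleus.

By tying up PI3P, expressed 2xFYVE can behave like a Vps34 inhibitor: Rab11a scatters and the central compartment disappears while transferrin exits on schedule. Faint fluorescence and matching curves therefore cannot certify your reference cells. This probe effect is known from fibroblasts and needs testing in yours, so compare centrosomal Rab11a in green cells and untransfected neighbours before keeping any existing data.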